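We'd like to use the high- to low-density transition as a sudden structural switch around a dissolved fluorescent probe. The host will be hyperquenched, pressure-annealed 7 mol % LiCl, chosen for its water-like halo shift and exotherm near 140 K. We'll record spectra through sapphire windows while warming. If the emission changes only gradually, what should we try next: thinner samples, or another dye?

You have chosen the host for the size of its overall change, but your experiment depends on how that change unfolds. The total displacement can be much the same whether a material switches between two structures or creeps through all those in between.

Your host may well creep. At this salt content, hyperquenched glass appears to release its densification continuously, probably because molecular motion sets in close to where water converts. A gradual spectrum could then be accurate, and you'd be discarding good dyes. Findings vary with laboratory and preparation, so examine the host first.

What distinguishes a polyamorphic host is that its dense and expanded forms have different glass transitions. Run the dye-loaded glass in a calorimeter at 30 K/min until just after the exotherm, before it crystallizes. Anneal at about 128 K for 30 minutes, cool, and repeat. A big rescan step near 140 K is inconclusive, so magnify the first scan and look near 120 K. If nothing is there, and both scans share the large step of a concentrated LiCl reference, relaxation is the better reading. See whether diffraction every 2 K agrees. If so, try 2–3 mol % LiCl, and confirm the lower transition there before changing the probe.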